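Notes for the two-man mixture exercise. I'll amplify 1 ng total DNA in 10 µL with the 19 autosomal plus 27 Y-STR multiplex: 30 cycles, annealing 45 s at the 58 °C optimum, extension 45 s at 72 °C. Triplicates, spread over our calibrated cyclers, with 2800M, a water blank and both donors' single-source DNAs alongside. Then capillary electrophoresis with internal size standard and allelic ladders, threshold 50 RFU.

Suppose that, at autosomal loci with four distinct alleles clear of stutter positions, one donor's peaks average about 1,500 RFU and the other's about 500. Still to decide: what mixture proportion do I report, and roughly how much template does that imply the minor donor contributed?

At these loci, each donor contributes two unshared alleles clear of stutter, so peak height is roughly proportional to template. The minor fraction is (500 + 500) / (1,500 + 1,500 + 500 + 500), or 0.25.

Could using different cyclers shift this? Calibrated blocks typically agree within roughly half a degree, which is too little to cause appreciable dropout or mispriming around an optimised 58 °C anneal. Both donors' DNA also shares the same tube and largely the same primer sites, so a small efficiency change affects both and mostly cancels in the ratio. The minor peaks are ten times the calling threshold, and the triplicates and single-source controls would expose any discordant calls. Cycler variation will not change the estimate.

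I will average the fraction across qualifying loci and replicates and give its spread. The mixture to report is approximately 3:1, or 75% major and 25% minor. That implies about 0.25 ng (250 pg) from the minor donor, roughly 40 diploid cells' worth.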